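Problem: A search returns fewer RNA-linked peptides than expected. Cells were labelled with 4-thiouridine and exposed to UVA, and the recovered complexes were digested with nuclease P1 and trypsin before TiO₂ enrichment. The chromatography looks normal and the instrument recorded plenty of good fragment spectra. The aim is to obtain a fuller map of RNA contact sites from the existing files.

These spectra come from peptides bearing trimmed RNA. Because P1 leaves 5′-monophosphates, searches often assume one phosphate per nucleotide, but the most frequent adduct can have two.

Search again with +385.9916 Da (4-thio-UMP − H₂S + HPO₃) beside +306.0253 Da. Adding intact dinucleotides is no substitute. Compare the counts, since support for this pattern comes from one laboratory.

Phosphopeptides bearing the lighter adduct have identical masses, so check the fragments. Persistence after lambda phosphatase has depleted ordinary phosphopeptides indicates that the extra phosphate belongs to the nucleotide.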